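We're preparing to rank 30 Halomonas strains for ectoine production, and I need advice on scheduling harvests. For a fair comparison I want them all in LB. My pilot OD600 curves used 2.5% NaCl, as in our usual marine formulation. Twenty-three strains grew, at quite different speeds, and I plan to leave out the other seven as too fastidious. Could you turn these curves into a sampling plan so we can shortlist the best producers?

Settle the medium before fixing harvest times, because it decides which candidates enter your ranking. The NaCl that supports Halomonas in a marine formulation is often insufficient in LB. Your seven exclusions have not been shown to be fastidious, and most will probably grow with more salt and nothing else.

First, repeat the pilot for all 30 strains in 10 g/L tryptone, 5 g/L yeast extract and 80 g/L NaCl, including whatever salt your powder supplies. This is the likeliest common medium. Include a 20 g/L NaCl version as a backup. Don't let one strain stand in for its 16S relatives, as relatedness is a poor guide.

Second, revive each strain in both broths, plus your marine formulation to show that the stock is alive. Use whichever of 28 °C and 37 °C lies nearer its recommended or isolation temperature. A culture from the freezer gets 14 days before you call it negative.

Third, dilute the precultures to OD600 0.05 in replicate wells, blanking each recipe against itself. Follow them until they plateau, allowing two to six days. Take growth rate from the slope of ln(OD600) versus time over an exponential stretch of two hours or more.

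Fourth, weigh both rate and peak density when choosing the salt level. Density tends to be somewhat higher at 8% even when rates are alike. Passage recovered strains again in the same recipe. Any that fail at 2%, 2.5% and 8% should remain in marine medium and be assayed separately, with no nutritional explanation assigned unless an added component rescues them.

Finally, use the new curves to harvest at a consistent growth phase. Report medium and NaCl with every yield, and rank within one salt level, since salinity itself affects ectoine accumulation. These recipes are starting points supported mainly by turbidity, so optimise production directly for your finalists.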